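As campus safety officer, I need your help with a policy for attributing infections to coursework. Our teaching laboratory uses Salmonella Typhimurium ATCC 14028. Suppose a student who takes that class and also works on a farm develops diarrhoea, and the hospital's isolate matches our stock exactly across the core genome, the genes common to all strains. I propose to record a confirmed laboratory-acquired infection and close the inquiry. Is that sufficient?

No, because that could leave a farm or food source undiscovered. Within the ATCC 14028 lineage, livestock and patient isolates lacking any known laboratory connection are often core-identical to stocks.

Ask whether the hospital handled that strain alongside the specimen, and have new stool cultured and sequenced by a laboratory that doesn't hold it. Regrowth confirms carriage without locating its source, so investigate class, waste, farm and food exposures alike. Check for acquired genes too, since an engineered transposon would point towards a laboratory. Record a provisional case and keep the attribution open.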